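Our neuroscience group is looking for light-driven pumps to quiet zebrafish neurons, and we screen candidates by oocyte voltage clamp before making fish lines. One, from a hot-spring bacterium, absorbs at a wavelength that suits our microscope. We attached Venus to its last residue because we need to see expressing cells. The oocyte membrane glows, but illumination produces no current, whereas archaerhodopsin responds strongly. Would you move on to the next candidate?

I would give it one more round, because Venus itself may be disabling the pump. A glowing membrane doesn't exclude that, and an epitope might be no safer.

Make two plasmids. One should encode the bare rhodopsin, which tests the tag but may traffic badly. The other keeps your label while helping delivery. Assemble it as rat gastric H+/K+-ATPase β-subunit residues 1–105, the ten opening residues of Coccomyxa rhodopsin, your candidate trimmed of any targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. Be sure that the trafficking signal separates pump from fluorophore.

Test both alongside the Venus fusion and archaerhodopsin in sibling oocytes, using about 30 ng of cRNA each. After two to three days in 1 µM all-trans-retinal at 16°C, measure photocurrents from −120 to +30 mV.

Rescue is uncertain, since the approach derives from essentially one algal pump. Take a labelled version into fish only once it gives clear outward currents. If all remain silent, shelve the candidate as unresolved until untagged protein can be assayed independently.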